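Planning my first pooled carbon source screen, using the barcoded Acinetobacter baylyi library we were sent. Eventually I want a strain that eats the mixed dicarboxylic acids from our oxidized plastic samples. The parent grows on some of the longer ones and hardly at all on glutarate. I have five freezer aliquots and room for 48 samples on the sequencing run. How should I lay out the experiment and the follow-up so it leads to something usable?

I'd screen the acids singly and mixed, looking mainly for mutants that take over on glutarate. These often have a broken repressor, which is easy to recreate.

1. Test the parent first at 2, 5 and 10 mM of each acid, neutralized to pH 7, and on dilutions of your plastic sample. Repeat with succinate added to distinguish toxicity from inability to feed.

2. Recover one whole aliquot in LB with the library's antibiotic to mid-log phase. Freeze extra stocks, collect four time-zero pellets and wash the remainder twice in carbon-free medium.

3. Run ten conditions in triplicate: succinate as the reference, glutarate, adipate, pimelate, suberate, azelate, sebacate, a defined mix matching your material, and the real sample at two dilutions. Swap out any acids your samples lack, but keep glutarate's nearest neighbors.

4. Use the remaining 14 slots for glutarate with about 1 mM succinate (three), second passages of glutarate, the mix and the real sample (nine), and two spares. The succinate gives rare mutants a start.

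5. Inoculate 10 mL at OD 0.02 with about 30 mM total carbon, and shake at 30°C alongside parent and no-carbon controls. Harvest as growth levels off, giving glutarate up to ten days. Freeze live cells as well as pellets, so you can recover winners.

6. Prioritize genes with several independent insertions enriched across replicates, especially regulators near the dca genes. Include modest glutarate hits (fitness above 1, t above 4) that score strongly on a neighboring acid but not succinate. A lone winning barcode suggests a spontaneous mutation, so isolate that clone and sequence its genome.

7. Delete the best three to five candidates in parallel, using natural transformation with PCR products carrying 1 kb flanks. If a second repressor is well supported, build its double with the top hit in this round too. Even a poor grower can dominate a stalled pool, and a partner that does nothing alone may release the rest of the pathway. That isn't guaranteed, so compare singles, double and parent on each acid, keeping a single if it does as well. Confirm by complementation.

8. Test on the real material and measure each acid by HPLC or LC-MS, because good growth can hide untouched glutarate.

If nothing takes off, passage on glutarate with decreasing adipate for several weeks, or introduce a known glutarate pathway from Pseudomonas putida.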